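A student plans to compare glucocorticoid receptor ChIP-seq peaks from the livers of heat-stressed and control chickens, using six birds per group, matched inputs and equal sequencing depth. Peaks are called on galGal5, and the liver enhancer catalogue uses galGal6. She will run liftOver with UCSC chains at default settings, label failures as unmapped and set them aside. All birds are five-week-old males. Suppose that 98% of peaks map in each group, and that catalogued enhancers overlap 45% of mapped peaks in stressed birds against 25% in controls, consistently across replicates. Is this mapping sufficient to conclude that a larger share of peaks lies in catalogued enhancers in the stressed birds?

What we are counting is the fraction of lifted intervals that touch a catalogued enhancer. That fraction could differ because the original peaks lie in different places, or because conversion selectively drops or misplaces them, so we need to know how much of a twenty-point gap conversion could create.

We can bound the losses exactly. For every 1,000 stressed peaks, 980 map and 441 overlap an enhancer. For every 1,000 control peaks, 980 map and 245 overlap. Now we take the least favourable case, in which none of the twenty missing stressed peaks is in an enhancer and all twenty missing control peaks are. That gives us 44.1% against 26.5%, still a gap of 17.6 points. Even if failures cluster on the GC-rich microchromosomes, where chicken assemblies are weakest, they cannot erase it.

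Could peaks map successfully but land in the wrong place? We are moving between two assemblies of the same species, and default liftOver requires 95% of an interval's bases to remap. Both groups pass through the same chains, so a given locus is treated alike in each. We would need misplacement on the scale of a fifth of the peaks, favouring one group, which is implausible here. All the birds are male, so differing representation of Z and W offers no explanation either.

We might also get different peak sets from unequal depth, background or one unusual bird, but equal sequencing, matched inputs and consistency across six replicates answer those concerns. Peak strength and width can influence overlap, which would matter if we were claiming stronger receptor binding at individual enhancers. Our claim concerns only the share of called peaks that overlap this catalogue.

The mapping is sufficient for that conclusion. The unmapped peaks cannot reverse the result, and the risk of a conversion artefact is negligible, so she can set them aside and proceed as planned.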